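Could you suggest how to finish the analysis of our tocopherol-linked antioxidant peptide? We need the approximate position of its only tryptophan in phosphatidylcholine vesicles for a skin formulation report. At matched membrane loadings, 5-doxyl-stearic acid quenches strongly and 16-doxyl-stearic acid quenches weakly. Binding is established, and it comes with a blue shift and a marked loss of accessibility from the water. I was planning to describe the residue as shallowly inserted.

Go ahead with the standard comparison. Plot unquenched over quenched intensity against each probe's membrane concentration, compare the slopes, and place the residue nearer the stronger quencher. For your peptide, that means the upper chain region, just beneath the headgroups.

I would withhold a depth if only 16-doxyl had quenched, because that label can probably bend back to the interface and reach a tryptophan lying in water. Your residue responds to both probes and most strongly to the shallow one, so that concern does not apply. Your other observations also support shallow insertion.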